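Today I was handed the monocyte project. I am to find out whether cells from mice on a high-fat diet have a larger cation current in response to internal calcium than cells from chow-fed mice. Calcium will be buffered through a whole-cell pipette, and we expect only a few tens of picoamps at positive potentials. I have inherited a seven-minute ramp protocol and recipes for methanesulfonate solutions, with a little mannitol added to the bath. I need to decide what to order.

My worry is that anything growing after break-in will look like a calcium response. In neutrophils, simply dialyzing the cell brings up LRRC8A anion current, even with a mildly hypertonic bath. Anions as bulky as gluconate still carry it, and I have no grounds to trust methanesulfonate more. If monocytes do likewise, I could mistake a dietary effect on anion channels for my result.

So NPPB goes at the top of the order, to be present at 100 µM from sealing onward. My fallback is DCPIB at 10–20 µM. I won't use tamoxifen, given its delayed action and the leaks that follow.

I also need amphotericin. Perforated patch should avoid the anion current, but it cannot deliver my calcium buffer and may let the oxidase fire spontaneously. I will use it to see whether NPPB alters the cation current, raising calcium with an ionophore for that test.

For the main recordings, I will make both solutions mostly gluconate. I will sum concentration times charge squared over all pipette ions and halve it, aiming for an ionic strength near 150 mM. No sugar will stand in for internal salt, since that encourages the anion current. Proton channels get 100 µM free Zn²⁺, provided my target tolerates it, and my zinc and calcium totals must allow for what gluconate binds.

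My first cells will be watched for all seven minutes, with steps between ramps. I am looking for a swelling-type current that builds slowly, rectifies outward, responds instantly and leaves no tail. Drooping above roughly +90 mV would add suspicion, but flat traces would settle nothing. Then I will return chloride to the bath, keeping free divalents equal and correcting junction potentials. Any outward increase means the block is incomplete.

I am extrapolating from qualitative neutrophil evidence, so I will do that exchange with and without NPPB in both diet groups.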